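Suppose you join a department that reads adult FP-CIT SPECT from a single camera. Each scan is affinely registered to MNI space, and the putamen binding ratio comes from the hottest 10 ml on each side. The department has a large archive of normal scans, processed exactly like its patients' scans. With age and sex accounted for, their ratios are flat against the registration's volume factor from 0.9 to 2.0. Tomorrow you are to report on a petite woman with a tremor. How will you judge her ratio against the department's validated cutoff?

Some of you will hesitate over the word "petite", and it is a good instinct. When we average a fixed number of hottest voxels after affine normalization, smaller heads can get higher ratios. Where that trend is present, a small patient with mild loss can land on the normal side of the cutoff. One remedy is to multiply the voxel count by DET^0.6, where DET is the factor by which registration multiplies volumes on the way from patient to template.

But look at what this department already knows. Its own normal scans, from the same camera and the same processing, show no slope against that very factor, and they run from large heads to small ones. Whatever produces the trend elsewhere, there is none here to remove. Giving small heads more voxels would pull their ratios down and could create a slope in the opposite direction.

So treat her as you would anyone else. Average the hottest 10 ml, divide by reference uptake, subtract one, and compare the lower side with the existing cutoff.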